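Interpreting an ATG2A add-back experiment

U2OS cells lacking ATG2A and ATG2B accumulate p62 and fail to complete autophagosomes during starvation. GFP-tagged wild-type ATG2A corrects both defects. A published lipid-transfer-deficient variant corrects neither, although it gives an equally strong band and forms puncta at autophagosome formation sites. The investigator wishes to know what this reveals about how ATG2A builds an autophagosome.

This pattern can arise when ATG2A bridges two membranes but conducts no lipid, or when it binds one and misses the other. Blots and puncta cannot distinguish these cases, and both reduce bulk transfer. Limited, unquantified in vitro evidence suggests that some published variants do tether poorly.

Therefore, compare the purified proteins for capture of fluorescent liposomes by immobilised membranes, including subsaturating concentrations and a protein-free blank. Attribute the phenotype to lost transfer only if tethering is intact. Otherwise, conclude that the residues serve a function beyond targeting, which could be transfer, tethering or both.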